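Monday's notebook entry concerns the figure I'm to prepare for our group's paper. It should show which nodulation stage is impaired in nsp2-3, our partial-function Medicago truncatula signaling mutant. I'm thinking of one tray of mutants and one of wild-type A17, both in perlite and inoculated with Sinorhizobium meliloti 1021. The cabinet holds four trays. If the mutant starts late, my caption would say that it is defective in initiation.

That caption would claim too much. This mutant does start late with 1021, but with Sinorhizobium medicae WSM419 it has no visible early lag, although its nodules are short and mostly white at day 18. A17 keeps pace equally with both.

So I need all four trays, one per genotype and strain. I'll inoculate five-day-old seedlings at an optical density (OD600) of 0.1, then stage roots and count precursors and nodules 4, 10 and 18 days afterward. Each mutant tray gets compared with the A17 tray sharing its bacterium.

My benchmate asks, "Why should the bacterium matter, and would knowing change your plan?"

The cause is unsettled. Strain 1021 is a poorer partner for A17, and that mismatch might affect early signaling. Or some unrelated trait of WSM419 might conceal a real early defect. Under either explanation, a single strain gives me a caption that depends on which culture I picked, so the plan stays the same. I'll sow four trays and give each strain its own panel.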